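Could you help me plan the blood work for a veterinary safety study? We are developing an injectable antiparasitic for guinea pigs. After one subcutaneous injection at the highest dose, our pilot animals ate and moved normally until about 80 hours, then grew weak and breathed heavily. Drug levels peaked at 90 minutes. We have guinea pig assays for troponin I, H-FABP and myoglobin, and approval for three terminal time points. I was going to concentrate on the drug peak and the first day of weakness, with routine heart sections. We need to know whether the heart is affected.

Spend your three time points on 6–8, 24 and 48 hours. If you lose one, keep the last two.

Heart cells can spill their contents days before an animal looks unwell. Your 90-minute sample could precede that release, and your sample from weak animals could come after the proteins have been cleared. You would then have two reassuring results from animals with lasting heart damage, and routine sections might look normal as well.

Begin by rereading the pilot records for subtle early signs. An onset at 80 hours puts all three collections comfortably within the symptom-free stretch. An onset near one day would mean pulling the 24-hour bleed earlier. Signs straight after injection, or a mechanism that acts rapidly on the heart, would justify sampling at one to three hours.

Next, assign vehicle-treated guinea pigs to every collection. Use the same anesthesia and bleeding site throughout, ideally a large vein, because a needle in the heart can raise the markers.

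At each necropsy, fix small pieces of ventricle in glutaraldehyde for electron microscopy. Do this also for any animal that reaches a humane endpoint. Its blood is worth taking, since markers are sometimes high that late, but it should not displace a scheduled group, and a low value would not rule out injury.

When results arrive, look for a consistent rise over the matching controls. Troponin counts most, as H-FABP and myoglobin could come from skeletal muscle. A troponin rise stands even if light microscopy or cardiac ultrasound is unremarkable. If nothing rises, write that no increase was detected at those three times.

Finally, I am borrowing this schedule from thin evidence on a single protein agent, and your drug, route and species all differ. Even in mice, labs disagree about whether troponin is gone after 36 hours or still up at 48. To check, seek approval for a series at about 2, 6, 12, 24, 36, 48 and 72 hours, as welfare allows. Use its earliest definite rise and one later elevated point in future work.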